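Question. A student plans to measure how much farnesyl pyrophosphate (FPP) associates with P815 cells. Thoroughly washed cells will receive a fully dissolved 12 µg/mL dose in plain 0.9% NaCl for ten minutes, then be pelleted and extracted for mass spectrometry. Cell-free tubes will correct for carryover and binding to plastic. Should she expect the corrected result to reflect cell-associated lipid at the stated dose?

Model answer. A charged compound is being delivered in a salt solution, so we should ask whether the two can form an insoluble product. Where they can, the available dose falls below the nominal one. This probably happens in FPP killing assays when the buffer already contains calcium. In a pelleting assay, precipitate could also spin down and be mistaken for lipid on the cells.

That requires a precipitating ion, however, and plain saline supplies neither calcium nor any other divalent metal. Washing removes the calcium from the culture medium, and none is added later.

She can therefore read the corrected result in the ordinary way, as FPP associated with cells exposed to 12 µg/mL. The cells should also remain intact, because acute killing needs extracellular calcium. She should incubate, pellet and extract as planned.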